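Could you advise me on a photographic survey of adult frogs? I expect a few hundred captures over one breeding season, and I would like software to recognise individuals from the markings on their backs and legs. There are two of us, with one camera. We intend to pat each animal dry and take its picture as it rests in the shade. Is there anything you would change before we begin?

Yes, photograph them underwater. Dry skin casts tiny shadows even in shade, and software confuses these with pigment. Submersion largely eliminates them and the shine.

Rinse each frog, then have your partner lower it briefly by the ankles, back upwards, into a plain dish of shallow, clean, amphibian-safe water. Its legs should be drawn gently backwards, without twisting or full extension, so that markings hidden at rest show consistently. Shoot from directly overhead through still, shaded water without flash. Testing has been narrow, so check that known recaptures of your species rank first.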